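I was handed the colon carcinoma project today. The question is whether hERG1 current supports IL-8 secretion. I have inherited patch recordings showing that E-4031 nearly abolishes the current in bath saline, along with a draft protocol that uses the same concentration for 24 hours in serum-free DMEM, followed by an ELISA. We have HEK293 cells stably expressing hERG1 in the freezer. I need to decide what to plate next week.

The dose was established in saline, but my cells will sit in DMEM. Blockers can lose much of their effect in medium within minutes, so neither omitting serum nor adding fresh drug guarantees block. A flat ELISA could simply mean that the channels kept conducting.

First, I'll make a series from the saline dose to several tens of times higher. I need each concentration in fresh saline, in DMEM held at 37°C for 15 minutes, and in DMEM left on the carcinoma cells for 24 hours, with matching drug-free controls.

Next, I'll apply these to voltage-clamped HEK293 cells expressing hERG1, holding at 0 mV for 10 seconds and reading the tail at −120 mV. Conditioning at −70 mV should largely remove that tail. Percentage block is 100 × (1 − current with drug / current without drug). Loss at 15 minutes would suggest a rapid effect of the medium, and further loss would suggest degradation or depletion.

The 24-hour samples matter most. My secretion series must reach a dose that still blocks strongly in them, and I'll check whether IL-8 follows the block measured in medium. I can't borrow a multiplier, because the evidence for this loss is thin and may not extend to my drug and medium. If the original dose holds up, I won't raise it.

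Higher doses could inhibit related EAG channels. I'll therefore treat a line that has those channels but lacks hERG1, up to my top dose, and its secretion should stay unchanged. I'll also try a second blocker, normalize IL-8 to cell counts, and measure another secreted product to catch general suppression.

If IL-8 doesn't move despite verified strong block, that argues against a role for the current. Without that verification, I'll call it inconclusive, however well the wells agree.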